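Staining liver for the enzyme that activates carbon tetrachloride is meant to identify cells that the chemical will kill. In mice whose vessel lining cannot secrete Wnt signals, however, stained cells can come through a dose apparently unharmed, perhaps because they activate too little.

Counting fluorescent DNA spots is similarly meant to track nuclear division in malaria parasites. In arrested parasites it may exaggerate progress, possibly because chromosome sets move apart inside a nucleus that never splits.

Each method detects something necessary for an outcome and invites us to treat it as sufficient.

**Worked case**

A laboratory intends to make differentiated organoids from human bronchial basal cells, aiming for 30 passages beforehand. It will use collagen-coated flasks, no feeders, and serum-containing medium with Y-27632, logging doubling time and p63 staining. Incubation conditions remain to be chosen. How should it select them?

The p63 stain, like the liver stain, establishes what the cells contain. Doubling, like the DNA spots, shows progress through an earlier stage. Neither tests tissue building, so selecting on them could endorse a condition that yields no lasting organoids.

Pig airway cells supply a specific suspicion. After about 30 passages at ambient oxygen they resemble cells grown at 2% O₂, yet their organoids disintegrate, whichever level is used for differentiation. They do best when expanded at 2% and differentiated in air with Y-27632. The mechanism is unknown, and human cells may differ: without feeders they may stop growing in this medium long before passage 30, so the laboratory must first check whether it needs feeders, another medium or an earlier passage.

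The laboratory should therefore divide each donor's cells at isolation between 2% and ambient O₂, both with 10 µM Y-27632, and bank them periodically. At the intended passage, it should differentiate both at ambient oxygen, with and without inhibitor, and select on organoid integrity, cilia and mucins after at least three weeks.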